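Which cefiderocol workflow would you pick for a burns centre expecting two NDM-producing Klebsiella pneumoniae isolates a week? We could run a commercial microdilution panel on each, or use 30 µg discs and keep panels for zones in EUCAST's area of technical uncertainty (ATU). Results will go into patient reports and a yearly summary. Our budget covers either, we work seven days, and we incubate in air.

Best answer: Most people would object to the price of panels, but you say that you can afford them.

What separates your options is that the second lets the cheap test decide when it needs checking. That arrangement fails if the test can be wrong while appearing decisive. A crowd of samples near the threshold, plus a steady offset from the materials, can produce just that, and the errors never reach the better assay.

In your case, the unchecked results would include zones below the ATU. In NDM-producing Klebsiella, these can be susceptible by microdilution more often than not, although the evidence covers few materials and probably few clones. Likely contributors are borderline MICs, disc brand and agar, because cefiderocol uptake depends on iron. Patients could lose an option, and your summary would exaggerate resistance even with every ATU result resolved.

So take the panels. Every resistant or uncertain disc result would need one before being reported or counted, which leaves discs little to save you. Choose a panel using iron-depleted, cation-adjusted Mueller-Hinton broth or a validated equivalent, and check EUCAST's product warnings. Inoculate at 5 × 10⁵ CFU/mL, incubate at 35 ± 1°C for 18 ± 2 hours, and read as the kit directs. Report ≤2 mg/L as susceptible and anything higher as resistant, after checking your current breakpoint table.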